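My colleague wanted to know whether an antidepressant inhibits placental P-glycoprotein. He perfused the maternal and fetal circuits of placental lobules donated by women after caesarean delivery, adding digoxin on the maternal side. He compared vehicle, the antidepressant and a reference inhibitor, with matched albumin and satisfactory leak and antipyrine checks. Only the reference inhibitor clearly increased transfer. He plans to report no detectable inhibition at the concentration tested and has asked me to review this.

His conclusion is sound. Digoxin can give false reassurance in mice, where it seems to dodge placental P-glycoprotein through gap junctions connecting two syncytial layers. That setting calls for a bulky, lipophilic substrate such as paclitaxel, corrected for protein binding. His tissue came from women, however, and human placenta has a single syncytial layer, so that route does not exist. The reference inhibitor also shows that his preparation can register a loss of activity. He should keep the digoxin comparison and submit the report as planned.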